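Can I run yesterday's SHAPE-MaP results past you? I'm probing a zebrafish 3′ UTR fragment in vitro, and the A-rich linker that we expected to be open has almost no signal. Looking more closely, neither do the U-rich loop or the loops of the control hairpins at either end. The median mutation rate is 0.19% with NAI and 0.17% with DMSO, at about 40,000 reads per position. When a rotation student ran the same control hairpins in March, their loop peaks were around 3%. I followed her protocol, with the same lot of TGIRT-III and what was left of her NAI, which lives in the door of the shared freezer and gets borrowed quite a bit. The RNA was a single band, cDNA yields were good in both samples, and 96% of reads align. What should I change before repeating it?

Replace the NAI, which has almost certainly hydrolyzed through repeated opening. Even your previously validated hairpins are at background, so this run says nothing about your linker.

1. Get fresh NAI in anhydrous DMSO and store single-use aliquots desiccated at −80 °C. Warm each before opening.
2. Probe the control hairpins with fresh NAI, old NAI and DMSO, keeping her protocol unchanged. Include your fragment if RNA is plentiful.
3. Look for loop peaks returning to about 3% with fresh NAI only. Around 5,000 reads per position will do.

If fresh NAI also fails, check its final concentration, that the probing buffer is near pH 8 and free of DTT, and that samples weren't mixed up. Then remake the RT buffer and run the March reads through your pipeline.

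If only the linker stays quiet, check known unpaired As in your controls before calling it paired, since NAI with TGIRT-III can give weak adenine signal.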